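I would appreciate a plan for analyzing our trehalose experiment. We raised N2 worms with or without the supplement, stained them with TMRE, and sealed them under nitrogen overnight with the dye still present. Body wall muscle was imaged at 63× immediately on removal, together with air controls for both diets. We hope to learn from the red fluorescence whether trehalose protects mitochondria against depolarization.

First, cut the bright puncta out of your mitochondrial masks. Even N2 worms accumulate TMRE-stained protein aggregates during severe hypoxia, and including them could disguise depolarization or imitate protection. Identify compact, locally bright spots using one set of criteria throughout, enlarge them by about one resolution width, and discard those pixels. From background-subtracted slices, take each worm's remaining median, keeping dim mitochondria in, and normalize to its same-day air controls. Count puncta separately. Because the size of the error is unknown, check whether the trehalose effect changes with exclusion.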